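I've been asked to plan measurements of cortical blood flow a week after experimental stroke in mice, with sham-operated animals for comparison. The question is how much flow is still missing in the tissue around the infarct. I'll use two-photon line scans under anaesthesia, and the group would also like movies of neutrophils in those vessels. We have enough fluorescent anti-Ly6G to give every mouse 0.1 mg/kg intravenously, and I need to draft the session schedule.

Ordinarily I'd label everyone at the outset and trust the shams to cancel any side effect, but that only works if stroke and sham mice react to the antibody in the same way. There is a case where two groups don't. Anaesthetised APP^NL-G-F amyloid mice gain cerebral blood flow within 1.5 hours of this very dose, while wild-types show no detectable gain, so the model's deficit looks smaller than it was. The antibody probably eases capillary blocks by making neutrophils less sticky.

That effect isn't established after stroke, so I can't count on my mice being either affected or unaffected. Labs also get different answers in the amyloid model, which is one more reason to look for myself.

First, and most importantly, I'll scan resting flow in stroke and sham animals before either has had antibody, saving the vessel locations. If that makes the session too long, I'll get those values from a cohort that is never labelled.

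Second, I'll split the stroke mice, giving some anti-Ly6G and the others just as much vehicle by volume. The test has to be in stroke mice, since flat traces in shams would tell me nothing about injured cortex.

Third, I'll return to the saved vessels throughout our normal imaging period and work out each mouse's change from its own baseline. If flow goes up more after antibody than after vehicle, the label is interfering with the measurement. The vehicle mice keep me from mistaking ordinary drift for an antibody response.

Fourth, I'll film neutrophils in the labelled animals and caption the movies as taken after anti-Ly6G. Any cells I see wedged in capillaries won't tell me how many were there before I injected.

All this costs me an extra round of scans, and I'm willing to pay that. The figure I hand over will be sham flow minus stroke flow, both recorded without antibody.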